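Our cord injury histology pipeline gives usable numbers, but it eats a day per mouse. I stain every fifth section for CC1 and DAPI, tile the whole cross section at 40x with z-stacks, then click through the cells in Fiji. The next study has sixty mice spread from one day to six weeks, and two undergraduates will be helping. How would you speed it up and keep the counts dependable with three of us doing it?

I'd count far less tissue and automate the detection. Variation between mice usually outweighs sampling error, so about ten sections per cord, evenly spaced across a fixed length around the epicentre, should do. Try 20x with a single confocal plane or a short stack. You can check the sparser sampling today by subsampling your existing counts.

In QuPath, segment DAPI nuclei with StarDist or Cellpose, then classify cells by perinuclear CC1. Train on every time point, since early debris and later macrophages cause different errors. Adding Olig2 or SOX10 makes classification easier, and I'd require it in grey matter, where neurons near the lesion can be CC1-positive at one day and inflate both manual and automated counts. How long that lasts is uncertain, so use the same rule throughout. Without a free channel, count only white matter. Compare against your manual counts on separate images, aiming for agreement within about 10% with no drift by group or time point, then freeze the settings.

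Have the undergraduates outline grey and white matter separately and flag artefacts using a one-page illustrated guide. All three of you should score the same practice set first, then share a hidden 10% of images throughout. Code the files, and spread groups and time points across people and staining batches, with a reference section in each batch. Never give one person a whole time point, because their bias will look like biology.

That could bring hands-on time down to an hour or two per mouse. If automation fails near the lesion, or you need total numbers rather than densities, use the optical fractionator, counting about 200 cells per cord.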